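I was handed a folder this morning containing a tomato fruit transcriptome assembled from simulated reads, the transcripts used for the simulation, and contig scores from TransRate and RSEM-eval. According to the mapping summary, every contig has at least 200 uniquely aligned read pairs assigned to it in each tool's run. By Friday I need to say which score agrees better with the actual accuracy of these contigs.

The natural first move is one Spearman correlation per tool against accuracy, using everything that matches. Is there a reason not to?

I would hesitate if some contigs were redundant copies inside longer ones. Probabilistic assignment can drain their reads, leaving correct sequences heaped at the lowest score, and that heap can swap the order of the tools. I would then need results with and without it.

But each contig here holds at least 200 pairs that align nowhere else. No competitor can take those, so none has been emptied of reads. Any poor score is a judgement I should evaluate along with the rest.

I will go ahead with the plain version. I will find reciprocal best alignments, count unmatched contigs separately, and calculate F = 2PR/(P + R), taking P as correct bases per contig base and R as correct bases per transcript base. Then I will correlate both scores with F on all matched rows, averaging tied ranks. Friday's summary gets the row count, both coefficients and a paired bootstrap interval around their difference.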